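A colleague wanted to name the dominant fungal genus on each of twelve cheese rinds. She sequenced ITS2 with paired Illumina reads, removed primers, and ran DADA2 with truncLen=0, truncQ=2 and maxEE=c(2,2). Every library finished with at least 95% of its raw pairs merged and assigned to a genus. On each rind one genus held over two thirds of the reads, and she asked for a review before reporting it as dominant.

ITS2 read quality can collapse midway in particular taxa, so filtering and merging can remove even a dominant genus. Sliding-window trimming before filtering is the remedy when that happens. However, losing an abundant genus means losing many pairs, and every library here kept at least 95% of its raw count. Even if all the discarded pairs came from one fungus, it could not overtake the leader. Her standard workflow answers the question without reprocessing. She should report each rind's leading genus, its share of reads and the retention figures.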